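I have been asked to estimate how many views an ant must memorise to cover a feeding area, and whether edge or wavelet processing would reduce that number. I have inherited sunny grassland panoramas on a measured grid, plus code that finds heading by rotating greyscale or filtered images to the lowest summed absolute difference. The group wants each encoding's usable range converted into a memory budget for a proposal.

The budget depends on those ranges, and errors will grow, since the area covered by a view scales roughly with range squared. I need a fair range for pixels before counting anything.

Sunny images worry me. Grass against bright sky will probably dominate the sum and anchor it to close stems. The filters blank uniform sky for free, so I could attribute a memory saving to feature detection when ignoring sky would achieve it too.

I will threshold the sky, check that pale soil is spared, and zero it in memorised and test views. After confirming that skyline contrast drops, I will measure where 10% of positions exceed 22.5° error, at 0.5, 1, 2 and 4°/px. Savings get quoted against these masked pixels, with raw values alongside.

At 1°/px the saving could vanish or reverse. If wavelets win only at 0.5°/px, they probably rely on fine distant detail, and I must ask whether our ant can resolve it. The budget stays provisional until I test navigation without telling the model which stored view to use.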